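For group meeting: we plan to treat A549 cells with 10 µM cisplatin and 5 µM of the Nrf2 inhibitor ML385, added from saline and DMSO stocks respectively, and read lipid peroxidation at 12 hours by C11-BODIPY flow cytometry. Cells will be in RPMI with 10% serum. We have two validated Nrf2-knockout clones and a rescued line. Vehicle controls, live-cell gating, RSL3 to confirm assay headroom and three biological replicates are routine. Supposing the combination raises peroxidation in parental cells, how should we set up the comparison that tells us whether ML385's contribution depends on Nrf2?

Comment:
If ML385 works through Nrf2, what it adds to cisplatin should disappear in the knockouts and return with rescue. Comparing the combination with vehicle would not tell us that, because cisplatin alone may oxidize the probe more once Nrf2 is gone. We need the difference between the combination and cisplatin alone within each line, with ML385 alone showing whether that increment requires cisplatin at all.

Could the increment vanish even if ML385 acts elsewhere? A549 cells have defective KEAP1 and lean heavily on Nrf2, so the knockouts might already sit near the top of the assay. Our routine RSL3 control answers that, provided we read it line by line against cisplatin alone. A clone might also have adapted in a way that blunts any oxidant response, but two independent clones and a rescue make that an unlikely explanation.

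We might worry about DMSO, which binds platinum and inactivates cisplatin. That is chiefly a problem when it is the stock solvent. Our cisplatin is in saline and meets only dilute DMSO in the medium, matched by the vehicle controls, so it should not create a difference between genotypes.

The live gate deserves a little more thought. If the combination kills the most oxidized knockout cells, the survivors could look unchanged and we would wrongly credit Nrf2. Twelve hours is early for much death from 10 µM cisplatin, so this is a modest risk, and the viability data we already collect can reveal it.

So we will run vehicle, cisplatin, ML385 and the combination in parental cells, both knockouts and the rescue, side by side in each replicate. Using the log ratio of oxidized to reduced probe, we will test directly whether the ML385 increment differs between lines, harvesting floating cells too so that death is counted. Loss in both clones with restoration on rescue would make us fairly confident of Nrf2 dependence, while any increment persisting in the knockouts would point to another target.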